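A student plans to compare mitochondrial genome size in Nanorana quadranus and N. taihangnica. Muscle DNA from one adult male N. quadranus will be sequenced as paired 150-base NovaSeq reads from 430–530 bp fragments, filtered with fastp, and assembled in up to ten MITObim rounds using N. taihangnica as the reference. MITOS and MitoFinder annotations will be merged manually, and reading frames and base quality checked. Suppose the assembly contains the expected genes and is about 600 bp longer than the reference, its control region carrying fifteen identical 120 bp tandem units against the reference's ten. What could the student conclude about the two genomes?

Let's ask what MITObim needs in order to get a length right. It recruits overlapping reads and extends the sequence, which works for compact mitochondrial DNA where each read has one place to go. To count tandem repeats directly, we need a read or read pair anchored in unique sequence on both sides.

Here, fifteen 120 bp units span 1,800 bp, and even ten span 1,200 bp. Our fragments reach only 530 bp, so none crosses either array. Because the units are identical, ten, fifteen or twenty copies yield the same kinds of reads and junctions. The assembled count can therefore reflect the starting reference and how the extension rounds proceeded, and it could be too high or too low.

How much does that matter? Five extra units make 600 bp, which is the entire claimed difference. Correct genes, intact reading frames and high base quality cannot test it. The reference's ten copies may be equally uncertain if they came from short reads.

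So the student can report the gene content and a tandem array of unresolved length, but cannot conclude that the N. quadranus genome is larger. Repeat depth relative to unique mitochondrial sequence would give us a rough copy estimate. To settle it, we need long reads spanning the array, or long-range PCR from unique flanks with the product sized on a gel, ideally for both species. Since copy number can vary within and between frogs, a species-level difference would also need several individuals.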